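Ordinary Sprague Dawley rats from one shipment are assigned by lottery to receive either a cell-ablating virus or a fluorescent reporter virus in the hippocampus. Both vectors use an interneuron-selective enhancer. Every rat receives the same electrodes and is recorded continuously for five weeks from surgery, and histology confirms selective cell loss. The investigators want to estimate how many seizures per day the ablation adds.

Every recorded seizure rate combines what the animal would have had anyway with whatever the treatment adds. Write a group's expected rate as b + g + a, where b reflects strain and surgery, g is any extra susceptibility associated with a driver allele, and a is the ablation effect.

With matched surgery, subtracting the control rate cancels b and leaves a + g(treated) − g(control).

When Vgat-FlpO knock-in mice are compared with noncarriers, the g terms need not cancel, because operated carriers can seize without ablation. Isolating a then calls for unablated carriers, with baseline EEG to show whether epilepsy was already present.

These rats carry no driver allele. Targeting comes from the vector, and allocation was random, so both g terms are zero and the expected difference is simply a.

The usual calculation therefore holds. Divide each rat's seizure count by its recorded days, average within groups, and subtract the reporter mean from the ablation mean. Do this for each week, with confidence intervals based on variation among rats.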